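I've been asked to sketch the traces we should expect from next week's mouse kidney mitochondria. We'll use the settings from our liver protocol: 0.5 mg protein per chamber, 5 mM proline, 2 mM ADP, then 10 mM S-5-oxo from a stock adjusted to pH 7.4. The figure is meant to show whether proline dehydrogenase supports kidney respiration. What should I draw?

Adding that much of a carboxylic acid might raise fears about pH, but the stock is neutralized. I'm less comfortable with borrowing an inhibitor along with a protocol. Its record belongs to the material it was tried in, and if it stops working after the move, the result looks just as though its target didn't matter.

Reasoning alone can't tell me whether this particular move is safe. What is known, from just one laboratory and without an explanation, is that 10 mM S-5-oxo inhibits proline-driven respiration in mouse liver mitochondria but not detectably in kidney. So I should draw oxygen falling at the same slope before and after the addition. Anyone seeing that figure would think the enzyme was dispensable.

They would be mistaken, because THFA, the earlier inhibitor, works in both organs. I'll propose making it the main test, at 2, 5 and 10 mM, and sketch progressively shallower slopes. Proline must stay at 5 mM throughout because it competes. We should confirm the same doses by enzyme assay in permeabilized kidney mitochondria. If S-5-oxo stays in the figure, I'll run liver beside it as a positive control and state in the legend that kidney's resistance doesn't exclude proline dehydrogenase.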